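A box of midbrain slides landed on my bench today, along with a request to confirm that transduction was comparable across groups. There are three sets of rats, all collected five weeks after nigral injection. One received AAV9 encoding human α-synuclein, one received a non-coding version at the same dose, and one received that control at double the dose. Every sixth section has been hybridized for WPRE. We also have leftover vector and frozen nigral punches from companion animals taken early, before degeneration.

The usual approach would be to measure nigral optical density and expect equal doses to match. Its flaw is that density reflects what cells do with the RNA as well as how much vector arrived. A transcript with no open reading frame probably stays in the nucleus or is degraded sooner, leaving dots where a coding transcript fills the cell.

So my prediction goes on paper first: the controls should be fainter and punctate, possibly even at double dose. I cannot count on neuron death in the synuclein group to even things out.

I will start by confirming the doses with droplet digital PCR on the leftover stocks, as qPCR can disagree by about twofold. Then I will use a few pilot slides and uninjected tissue to choose a threshold that picks up lone dots.

My main readout will be coverage. On each section I will draw around the territory containing labeled cells, sum the area falling inside the nigra, and divide by the summed nigral area. Counting positive pixels would bring cell filling straight back into the answer. The double dose should reach farther. Faint dots across the target will reassure me, whereas missing or off-target label will send me to the surgery and staining records.

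At high power, with a nuclear counterstain, I will score cells as punctate or filled. For quantitative evidence of equal delivery, I will measure vector DNA in the early punches.

Density is useful only among rats given the same construct. I will not scale outcomes by it or apply one exclusion cutoff to everyone. Nor will I suggest more control vector to darken the slides, since that risks gliosis.

This prediction rests on little evidence and gives only a direction. My threshold, coverage and DNA checks are sensible but unvalidated, and my report should say so.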